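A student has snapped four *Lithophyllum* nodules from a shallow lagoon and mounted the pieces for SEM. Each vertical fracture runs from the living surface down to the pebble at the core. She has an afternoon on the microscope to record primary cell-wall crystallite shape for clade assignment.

**1. Where should she score?**

She should score walls between hypothallial filaments, either against the pebble or in a secondary hypothallus covering an old conceptacle. Rhomboidal plates are most regular there.

**2. Why not use the tissue above?**

In the perithallus, and usually the epithallus, crystallites look ragged or granular, so a rhomboid-bearing specimen could be misclassified as granular.

**3. How dependable is this advice?**

The evidence is thin and other labs' results are mixed. She should check it by imaging several cells per tissue in her own nodules.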